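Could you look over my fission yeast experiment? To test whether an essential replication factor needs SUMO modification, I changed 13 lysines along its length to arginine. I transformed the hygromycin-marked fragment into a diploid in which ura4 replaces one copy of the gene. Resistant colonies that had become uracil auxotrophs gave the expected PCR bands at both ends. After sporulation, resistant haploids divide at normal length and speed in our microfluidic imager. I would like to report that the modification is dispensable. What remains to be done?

Haploids like yours arise when a fragment recombines into the deleted locus of a cell that still holds an intact gene on the other chromosome. That wild-type sequence can erase some substitutions through recombination or repair, leaving the marker and both junctions correct. If the full mutant is lethal, the haploids you can image will be those that lost critical changes or were otherwise rescued. The mechanism and frequency of such losses are uncertain, so find out what your own cells carry.

1. Before anything else, amplify the whole gene from the imaged haploids and from haploids of several independent transformants. Read all 13 codons, especially those near fragment ends or far from the marker. Mixed peaks suggest an extra wild-type copy.

2. Dissect tetrads and look for four viable spores with 2:2 resistance. Where resistant spores die, sequence the parent's integrated allele, which may be the complete one.

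3. Label each strain with its actual substitutions. A restored lysine is untested, and its return does not prove that it matters.

4. If lysines keep returning, avoid integration. Budding yeast workers would use a centromeric plasmid, but your equivalent is a replicating ars1 plasmid carrying the full allele under its native promoter. Sporulate, recover deletion haploids with the plasmid, and sequence again. Copy number is higher and variable, which could mask a defect, so compare with wild type on the same vector.

5. Check that modification fell. Divide the SUMO-shifted signal by the protein's total signal and normalize to wild type on the same blot, using at least three independent samples. Treat this as a proxy.

6. Examine replication timing, localization, and backgrounds lacking parallel pathways.

If a verified strain divides normally, report that modification at those lysines is unnecessary under your conditions. Other lysines may still be used.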